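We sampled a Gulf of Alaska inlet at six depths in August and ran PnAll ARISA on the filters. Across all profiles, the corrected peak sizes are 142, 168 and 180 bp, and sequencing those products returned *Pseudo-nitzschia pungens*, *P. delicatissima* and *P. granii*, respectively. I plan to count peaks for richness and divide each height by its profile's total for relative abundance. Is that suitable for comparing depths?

Yes, your calculation suits these samples. Counting every peak goes wrong when some of the products come from outside the genus. In cold northern waters, PnAll primers can amplify *Fragilariopsis oceanica* at 190 bp, and unidentified fragments may come from other diatoms. Such peaks add false species and dilute the real species' proportions.

Your profiles contain only three sizes, and sequencing has tied each to a different *Pseudo-nitzschia* species. There is no 190 bp product and nothing left unidentified, so your total signal already equals your target signal.

Go ahead and count the peaks at each depth, which will give a richness of up to three. Then divide each peak's height by the sum of the heights in that profile. Use the same detection threshold throughout, and plot the three proportions against depth. If a profile has no peaks, record zero detected species and leave its proportions undefined. In the figure legend, describe the values as shares of amplified ITS1 copies, since they need not equal shares of cells.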